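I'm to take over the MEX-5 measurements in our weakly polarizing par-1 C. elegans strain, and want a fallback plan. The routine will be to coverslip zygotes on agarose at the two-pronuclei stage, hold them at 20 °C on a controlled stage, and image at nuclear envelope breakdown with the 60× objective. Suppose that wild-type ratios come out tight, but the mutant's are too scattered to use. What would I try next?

Everyone's first guess with a fickle mutant is temperature drift, but the controlled stage covers that.

What else am I doing to the embryos while they build the thing I measure? I'm pressing on them. An insult too small to trouble an intact system can tip a marginal one, possibly because nothing is left to compensate. Tight controls therefore wouldn't clear the method.

Two pronuclei can be visible while polarity is still being established, so some mutants would go through that period flattened. That can produce variability, at least for one par-1 allele, though I don't know which way it pushes the ratio. Just collecting more embryos could give me a precise average of a distorted phenotype.

So I'd next leave them to polarize in the uterus. I'll make the 2% pad first, mount straight from M9, and stage in transmitted light. For either genotype, I'll keep a zygote only if its maternal pronucleus had begun migrating when the coverslip went down and it hasn't passed envelope breakdown. Waiting for young ones to catch up on the slide would defeat the purpose. I'll compare the mean and spread with a separate early-mounted set. If compression is responsible, the late-mounted mutants should be tighter.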